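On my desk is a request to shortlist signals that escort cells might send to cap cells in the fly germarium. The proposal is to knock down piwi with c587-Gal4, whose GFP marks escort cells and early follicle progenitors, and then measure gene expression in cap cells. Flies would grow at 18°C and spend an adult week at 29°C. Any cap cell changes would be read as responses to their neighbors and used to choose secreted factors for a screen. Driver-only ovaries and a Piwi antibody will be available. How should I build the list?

The whole shortlist assumes that cap cells still have their own Piwi. I can't assume that, because c587-driven piwi RNAi reduces Piwi in the germarium's cap cells despite their lack of GFP, even with cool rearing and an adult shift. Their expression could change without any message from escort cells.

Before choosing factors, I'll stain knockdown and driver-only ovaries before and after the shift. I'll find cap and escort cells with the PZ1444 marker and tell them apart by shape and position. Cap cells normally have less Piwi, so I need to compare them with control cap cells that stain clearly above background.

If Piwi is low before the shift, I'll stain hairpin-only flies and replace the hairpin if it leaks. Otherwise, my first try is Gal80ts, which inhibits Gal4 in the cold, though only restaining at both times will show whether it spares cap cells.

I'll hold the screen until staining confirms a knockdown that spares them. Meanwhile, I'll attribute any changes to Piwi loss in one or more of the depleted types.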